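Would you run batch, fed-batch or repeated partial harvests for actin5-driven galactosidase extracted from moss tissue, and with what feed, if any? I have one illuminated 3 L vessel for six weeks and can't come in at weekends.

I'd run repeated short batches in mineral medium, with no sugar. Blending tissue for each restart keeps the protonema young, whereas partial harvests tend to give pellets after about two weeks. Fed-batch offers little once light is limiting.

Start with Knop plus trace elements at about 0.1 g dry weight per litre, 22 to 25 °C and pH 5.8. Aerate at around 0.3 vvm, with 2% CO2 if available, and raise the light as the culture thickens. Harvest on the weekday nearest peak activity, provisionally day 7 to 9. That gives you around five harvests and puts tissue in the freezer early in case of contamination.

Assay activity per gram each time and freeze the blotted tissue at -80 °C, checking first that the enzyme tolerates it. If pellets form or activity falls, reseed from a backup flask that you blend weekly.

Glucose or sucrose at 1% can eliminate most of an actin5-driven product over two to three weeks, and lets contaminants take over by Monday. For more enzyme, try the auxin NAA at 10 µM from day 3, judging by total activity per litre.

If restarting is impractical and you can withdraw tissue aseptically through a wide port, replace about a third every Monday and Friday instead, adjusting the fraction so that the density recovers between harvests.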